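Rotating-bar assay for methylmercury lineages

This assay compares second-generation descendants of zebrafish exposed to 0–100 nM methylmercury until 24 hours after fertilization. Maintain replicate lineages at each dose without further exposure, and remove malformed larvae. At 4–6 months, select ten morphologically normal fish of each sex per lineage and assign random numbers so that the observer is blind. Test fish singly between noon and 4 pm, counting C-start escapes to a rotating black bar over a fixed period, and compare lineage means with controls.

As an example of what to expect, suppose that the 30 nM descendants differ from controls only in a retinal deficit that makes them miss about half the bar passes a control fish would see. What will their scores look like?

Let's follow one 30 nM descendant. It grows up without further exposure and passes the morphology screen, since a functional retinal deficit needn't show externally. It is then netted, moved and left alone in the test vessel. It may freeze briefly, but controls experience the same handling, and the shared afternoon window limits daily variation in visual sensitivity. Nothing in that sequence repairs its retina, so the deficit is still there when we measure it.

Now the bar comes round. To score, our fish must both see it and perform a C-start, so we might worry that poor swimming could masquerade as poor vision. That would require a motor defect severe enough to prevent recognisable escapes. Here the fish differ only in their retinas, so a bar that is seen triggers a normal escape. Motor impairment would be an alternative to check in fish with an unknown defect, but it doesn't affect this prediction.

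As the passes continue, the fish may habituate. Because it sees fewer bars, it could habituate more slowly and recover some ground on the controls. To erase the difference, though, it would have to respond about twice as often per bar seen, or the test would have to run until both groups had largely stopped responding. In a short test, some narrowing is more plausible.

We should therefore expect the 30 nM lineages to average roughly half the control escape count, perhaps slightly more with habituation. If controls average 20 escapes, we would expect about 10, correctly reflecting the visual deficit.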